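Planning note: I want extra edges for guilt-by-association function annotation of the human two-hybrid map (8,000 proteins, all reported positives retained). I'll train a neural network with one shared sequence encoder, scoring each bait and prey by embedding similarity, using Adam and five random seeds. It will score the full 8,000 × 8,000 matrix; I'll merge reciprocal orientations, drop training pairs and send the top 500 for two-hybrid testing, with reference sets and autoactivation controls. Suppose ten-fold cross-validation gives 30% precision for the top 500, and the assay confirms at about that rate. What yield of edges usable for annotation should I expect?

Thirty percent of 500 is 150 confirmed pairs, but I need to know what kind of pairs those would be. An edge helps annotation only if it connects a protein to another whose function can inform it. Autoactivators could inflate the count, though my controls address them. Reciprocal duplicates could too, but a shared encoder with symmetric similarity gives both orientations the same score, and I already merge them.

That encoder has another consequence, however. When bait and prey are the same protein, their embeddings are identical. Under cosine similarity or a distance score, that pair gets the highest possible value regardless of training. My full matrix contains 8,000 such diagonal entries. Merging orientations leaves them intact, and dropping training pairs removes only those already used, so thousands remain to compete for 500 places. An unnormalized dot product would soften this, but would still favour self-pairs of proteins with large embeddings. Five seeds won't help, because every run shares the same geometry.

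Would the 30% precision have warned me? Not necessarily. I retained all reported positives, including homodimers, so held-out self-interactions count as successes. Many proteins really do self-associate in two-hybrid assays, so the bench could confirm them honestly and agree with cross-validation. Yet learning that a protein binds itself gives me no neighbour from which to borrow a function.

Just below the diagonal I would expect close paralogues, whose similar sequences give similar embeddings. Those are at least edges between different proteins, although they often add little beyond what homology already tells me. I can't assume that 30% applies to them or to unrelated pairs.

As written, I expect close to zero usable edges, with most or all of the roughly 150 confirmations being homodimers. I'm very confident for cosine or distance scoring, and moderately so for a dot product. Before ordering any clones, I'll mask the diagonal in both ranking and evaluation, then recompute top-500 precision on distinct proteins to get my real forecast.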